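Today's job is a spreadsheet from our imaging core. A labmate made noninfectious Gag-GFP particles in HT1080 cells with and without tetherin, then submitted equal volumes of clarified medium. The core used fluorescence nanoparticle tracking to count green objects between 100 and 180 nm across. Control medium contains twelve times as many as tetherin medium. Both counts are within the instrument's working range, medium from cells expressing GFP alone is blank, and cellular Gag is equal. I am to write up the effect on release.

Clarified medium and tetherin together make me pause, because that combination can mislead in a p24 ELISA. Once particles are held back, the antigen left in the medium may be mostly soluble. An apparent effect of five- to eightfold is then probably a minimum, with the particle effect perhaps twenty- to fortyfold. Reports on this are mixed, so for ELISA data I would check the pelletable share in each condition, as anyone should.

But the core counted individual fluorescent objects of particle size. A free Gag-GFP molecule is far too small and dim to register in that window, so soluble protein cannot pad the tetherin count as it would an antigen reading. The blank control and the in-range counts also give me no reason to suspect background.

I will use the ordinary ratio of control counts to tetherin counts, with no extra spin and no lower-bound wording. My sentence will read: "At equal cellular Gag expression, tetherin reduced the number of Gag-GFP particles in the medium twelvefold."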